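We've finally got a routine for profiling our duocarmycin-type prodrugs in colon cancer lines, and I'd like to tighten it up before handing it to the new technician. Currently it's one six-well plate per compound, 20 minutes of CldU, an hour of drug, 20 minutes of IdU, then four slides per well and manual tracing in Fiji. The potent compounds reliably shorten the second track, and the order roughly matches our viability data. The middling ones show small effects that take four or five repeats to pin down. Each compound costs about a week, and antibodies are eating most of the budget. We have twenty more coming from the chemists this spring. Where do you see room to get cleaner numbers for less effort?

I'd rank all twenty compounds with an EdU plate assay and keep fibers for the five or six that need a mechanistic answer. Since your fiber ranking already roughly follows viability, a week per compound is buying little extra information.

Use 96-well plates with eight threefold dilutions in triplicate, treat for about four hours, and add 10 µM EdU for the last 30 minutes. After click labeling and DAPI, measure EdU intensity in S-phase nuclei and fit a half-maximal concentration. This needs no antibodies, and flow cytometry works if you lack an imager. EdU reflects origin firing as well as fork speed, so first check it against a few compounds you've already profiled.

For the fibers, try delaying the IdU. Prodrugs must be activated before they alkylate DNA, so fork slowing may build for hours after washout, and labeling straight away could understate your middling compounds. The lag is uncertain for your series, so pilot two of them: CldU, your hour of drug, washout, then zero, one or three hours in drug-free medium before IdU, each with a matched vehicle. Keep the shortest gap that separates them clearly from vehicle, since long waits can mix slowing with fork collapse. Forks travel or terminate between pulses, so measure the colors separately and divide median IdU length by median CldU length, which should stay near one for vehicle.

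If waiting adds nothing, give CldU for 20 minutes, then IdU with drug for 40 to 60 minutes, and compare per-fiber ratios with vehicle. A stronger effect from better timing, longer exposure or a higher dose will save more repeats than extra tracing will. Including the active parent drug helps distinguish poor activation from a resistant line.

Run several compounds together with a shared vehicle and one potent reference. Keep spreading four slides, but stain two and store the others fixed. About 100 to 150 tracks per condition in three independent experiments is usually enough. Titrate the antibodies and use roughly 50 µl under a coverslip, which together with fewer slides should at least halve their cost.

Before the handover, fix the seeding density, make single-use drug aliquots, and write down the scoring rules. Have the technician score a coded set of your old images, and keep that set as the benchmark for any automated tracing you try.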